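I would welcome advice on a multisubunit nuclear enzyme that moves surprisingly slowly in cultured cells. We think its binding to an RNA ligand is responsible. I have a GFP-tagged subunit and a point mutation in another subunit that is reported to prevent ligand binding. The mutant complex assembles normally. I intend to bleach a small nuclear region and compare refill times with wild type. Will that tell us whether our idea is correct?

It can, provided the mutation removes the intended activity and spares other contacts. Slow cellular partners largely set nuclear mobility, and normal assembly does not show that those interactions survive.

1. Establish the defect yourself with a direct binding assay and a functional readout. A published mutant can behave differently between labs.
2. Pull down both complexes through a shared subunit. Probe for likely slow partners, such as endogenous RNA polymerase II, and compare the amount per recovered complex in replicate samples. Choose another mutant if association falls, because that loss could speed recovery and mimic the result you expect.
3. Record recovery in about 30 cells over three transfections, including a fast subassembly as a reference and a second validated mutant if possible.
4. Divide the background-subtracted spot signal by the background-subtracted reference-region signal, normalise to prebleach values, and compare half-recovery times.

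Faster recovery with partners retained supports your idea. Unchanged recovery argues against it only after step 1 succeeds, and even then the pooled signal may conceal a small active population.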